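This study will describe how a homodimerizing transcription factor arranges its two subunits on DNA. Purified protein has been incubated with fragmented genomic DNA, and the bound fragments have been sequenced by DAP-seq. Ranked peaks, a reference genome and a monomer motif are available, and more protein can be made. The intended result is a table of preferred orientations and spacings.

The analysis must allow for half-sites that no longer resemble the monomer motif. At gaps of about 0–1 bp, one subunit can prefer entirely different bases, so searching for two consensus copies can miss even the commonest dimeric site. Allowing one mismatch is unlikely to recover it.

1. We will reserve peaks for validation, then count consensus pairs by orientation and gap against a background preserving monomer abundance. Negative results at short or overlapping spacings will remain unresolved.

2. We will learn matrices spanning whole dimer sites, leaving both halves unconstrained and allowing several matrices per arrangement. High-throughput SELEX will use long random inserts and full-length protein, since truncation can change spacing preferences. Each matrix will come from an enriched seed and its single-mismatch neighbors.

3. If SELEX is unavailable, we will align and orient single monomer matches, find words enriched at fixed flanking offsets, and build matrices from those subsets. This fallback is untested, but ordinary discovery is likely to fail because peaks undersample long motifs.

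4. We will scan the reserved peaks, starting at p = 0.00001, and divide hits by hits in shuffled peaks. We will then change the informative bases in each altered half and rescan. Unless matches fall sharply, the normal half may explain the enrichment.

5. We will score bound and unbound windows by their best match and compare precision–recall area for monomers alone and with each dimer added. A gain supports an altered motif, but its absence does not reject a conventional one. We will inspect peaks with high dimer and low monomer scores.

6. For any borrowed matrix, we will check whether simulated sequences selected with a looser, overlapping motif reproduce its enrichment.

7. We will list enriched conventional arrangements and validated altered ones with their matrices, confirming dimer binding by gel shift against a single-site probe.

Evidence for drastic alteration is thin and comes from plant MYBs, so each protein needs its own check. If the learned halves match the monomer, consensus counts should suffice.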